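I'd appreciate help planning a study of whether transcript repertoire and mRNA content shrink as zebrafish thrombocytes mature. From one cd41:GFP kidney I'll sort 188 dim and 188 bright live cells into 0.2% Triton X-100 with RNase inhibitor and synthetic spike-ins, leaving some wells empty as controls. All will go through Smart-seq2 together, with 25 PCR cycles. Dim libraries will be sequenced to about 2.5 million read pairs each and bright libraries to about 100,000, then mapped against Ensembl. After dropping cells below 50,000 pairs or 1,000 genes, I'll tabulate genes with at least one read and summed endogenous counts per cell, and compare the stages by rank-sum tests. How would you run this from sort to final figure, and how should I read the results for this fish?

Picture a final figure showing far fewer genes and counts in bright cells, with clean empty wells and good spike-in curves, although the stages are actually identical. Your sequencing allocation would produce exactly that. Summed counts mainly follow the reads allotted, so a 25-fold difference is built in, and deeper sequencing also lifts more genes over a one-read threshold. Rank-sum tests would simply confirm that design difference. Your filters add bias, because 50,000 pairs is half the bright target but only 2% of the dim target, and the 1,000-gene cutoff may discard the very cells whose repertoire has shrunk.

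Cell size is a lesser concern. A smaller mature cell containing less mRNA is part of what you are asking about, although it would not show a lower mRNA concentration.

I would index-sort live singlets with both stages mixed across plates, add identical spike-in amounts, and amplify as planned. Sequence both stages to the same depth, roughly a million pairs or more per cell, which fits your present budget. Map to Ensembl plus the spike-ins, then downsample to a common depth before filtering. Judge quality by mapping, spike-in recovery and separation from empty wells, and show results with and without the gene cutoff. If the allocation is fixed, downsample everything to 50,000 pairs and accept that rare transcripts will be missed.

For the figure, plot genes detected at equal endogenous depth, saturation curves, and the endogenous-to-spike-in ratio as your measure of relative mRNA content, with forward scatter alongside. Apply the rank-sum tests to the matched gene counts and ratios. A lower ratio and a lower plateau in bright cells would support reduced content and detectable repertoire in this fish, taking brightness as a proxy for maturity. That outcome is biologically plausible, but the raw comparison you planned would show shrinkage whether or not it occurred.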